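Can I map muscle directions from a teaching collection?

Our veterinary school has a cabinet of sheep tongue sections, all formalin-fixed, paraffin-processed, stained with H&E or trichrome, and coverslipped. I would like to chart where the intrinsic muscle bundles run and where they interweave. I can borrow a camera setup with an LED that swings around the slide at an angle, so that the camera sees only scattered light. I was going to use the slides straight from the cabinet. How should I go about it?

Best answer: Scan the slides just as they are, with their stains and coverslips in place.

The preparation stage matters most when someone wants orientations in the gray matter of embedded nervous tissue. There, xylene dewaxing drops the signal into noise and staining recovers only part of it, so sections should be scanned while still in wax. You are measuring muscle, for which the stage matters much less. Archived stained slides are suitable, and the choice of stain makes little difference.

1. Clean the outer glass surfaces. Note any scratches, because both scratches and dust can create artifacts.
2. Secure the slide, focus on the tissue and aim the LED at about 45°.
3. Choose the exposure on the section you are about to measure. Check that bright bundles do not saturate at any lamp position, and then leave the setting alone for that scan.
4. Photograph a complete rotation in steps of 10–15°, giving 24 to 36 images.
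5. Photograph a diffuser at the same positions. Blur and normalize those images, and divide each tissue image by the corresponding one to correct uneven lighting.
6. Extract intensity against lamp angle for every pixel, and find pairs of peaks separated by roughly 180°.
7. Convert each pair to an in-plane orientation using (φ₁ + φ₂)/2, modulo 180°. For example, peaks at 40° and 220° would mean a fiber running at 130°.
8. Retain multiple pairs wherever they occur, since they mark the crossings you want to chart.
9. Overlay the directions on an ordinary brightfield image, and check that they follow the visible bundles.

The measurement responds to oriented structures generally, including collagen. Use the staining to separate muscle from connective tissue when you outline your regions. There is no need to track down the blocks or cut anything new.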